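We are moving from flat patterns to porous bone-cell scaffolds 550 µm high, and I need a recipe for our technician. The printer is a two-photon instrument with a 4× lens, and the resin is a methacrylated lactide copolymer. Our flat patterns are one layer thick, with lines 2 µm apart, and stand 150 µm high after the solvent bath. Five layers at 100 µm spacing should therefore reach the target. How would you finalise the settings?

Hold the recipe until you have put some tall blocks through the bath. With these optics, flat patterns can point to a spacing roughly fivefold too generous. Even with a third of each layer overlapping, a scaffold may lose height, deform or disappear, possibly because the strongly cured cores never meet.

Ask your technician for blocks measuring 100 × 100 × 550 µm, with layers 5 µm apart and then 10–100 µm apart in tens. Include several powers and speeds at which flat patterns survive. Retain your 2 µm lines and usual substrate coating, and develop normally.

Take side views, score the damage, and graph height as a fraction of 550 µm against spacing. Specify the widest spacing at which repeat blocks stay whole and near target. If blocks fail, bring the layers closer, because raising power or lowering speed is unlikely to save them. Oversized, intact blocks are probably overcured. Make up time with a faster scan, then image a scaffold before and after the bath.

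Evidence for the fivefold gap is limited to one resin and objective, so your own limit may differ.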